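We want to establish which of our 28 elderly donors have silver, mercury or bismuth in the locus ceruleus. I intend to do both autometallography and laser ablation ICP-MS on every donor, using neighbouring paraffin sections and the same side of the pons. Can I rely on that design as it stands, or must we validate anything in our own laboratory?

Each method finds cases that the other misses in this tissue. About half or more of stain-negative cases map one of these metals, chiefly silver, and some stained cases map none. Your design is therefore right, and needs no pilot to justify it. Your own rate may differ, but testing everyone does not depend on that figure.

You do still need controls within the run, because contamination or interference could add silver signal. Include a positive control and a processing blank, and record silver-107 and silver-109. Trust signal that follows the anatomy, exceeds the blank and, for silver, has the natural isotope ratio. Signal in the blank, confined to edges or with a distorted ratio suggests artefact.

In donors positive both ways, maps only suggest what the grains contain. Before calling them silver, treat an adjacent section with potassium cyanide under cyanide safety procedures, then stain it. Disappearance supports silver, and persistence points to mercury or bismuth.

Go ahead with all 28, with those controls included.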